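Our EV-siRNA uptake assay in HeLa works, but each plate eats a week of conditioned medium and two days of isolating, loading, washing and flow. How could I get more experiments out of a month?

Stop making vesicles for each plate. I would produce one large batch a month, freeze it in single-use aliquots and run the assay in 96-well plates, so that one isolation feeds several experiments.

Shrinking the assay is the quickest gain, since a 96-well needs about a sixth of the material of a 24-well. Seed 8,000 to 10,000 HeLa cells the day before, dose in 50 µL and collect 3,000 to 5,000 single cells per well, ideally with a plate sampler. Run one dose titration too, because you may be using more vesicles than you need.

Try dropping the post-loading wash, since re-pelleting tens of micrograms of vesicles can lose most of them. Load in a small volume of Opti-MEM, add the whole mixture to cells and subtract the signal from free siRNA at the same final concentration. Compare this with your washed prep once, and keep the wash if free siRNA enters readily or you need to know the loaded dose.

For production, use multilayer flasks and take two or three 48-hour harvests if the cells stay healthy. Clear each at 300 g and then 2,000 g, freeze it, and pool for a single isolation. Concentrating with 100 kDa filters before size exclusion avoids repeated ultracentrifuge runs, and tangential flow is easier above about half a litre. Store the vesicles at -80 °C in low-binding tubes, in PBS with 25 mM HEPES, 25 mM trehalose and 0.2% albumin. Measure protein before adding the albumin.

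If loading is not your variable, do the loading and any washing in bulk as well. Compare fresh and once-thawed material on one plate first, and if the signal drops, freeze the vesicles unloaded. At the other end, trypsinise the cells, fix in 2% formaldehyde for 15 minutes and keep them cold and dark, so that several plates share one flow session within two or three days. Plate imaging is faster still for screening, with flow kept for confirming hits.

A realistic month is then one week of isolation and three weeks of two or three plates each, with the next medium accumulating in the background. If supply still limits you, a hollow-fibre bioreactor is worth pricing. Put a reference aliquot and a vesicle-free siRNA control on every plate, and repeat key findings with independent batches, since plates from one pool only replicate the assay.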